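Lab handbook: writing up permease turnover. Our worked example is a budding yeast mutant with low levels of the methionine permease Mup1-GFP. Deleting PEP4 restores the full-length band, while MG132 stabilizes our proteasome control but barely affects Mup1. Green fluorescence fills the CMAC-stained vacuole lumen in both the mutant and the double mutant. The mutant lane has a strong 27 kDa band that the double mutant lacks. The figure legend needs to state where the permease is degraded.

These patterns arise when an endocytosed permease reaches the vacuole, where proteases digest it and leave the resistant GFP behind. Without Pep4, the fusion arrives but stays intact.

Recovery after PEP4 deletion can mislead when the restored protein stays in the cytoplasm with no sign of delivery, perhaps because nutrient signaling has changed. Here the fluorescence is inside the vacuole, so the standard reading holds.

1. Normalize full-length Mup1-GFP to total protein in each lane, because unequal loading would distort the size of the rescue.

2. Report free GFP / (free GFP + full-length fusion) from the same blot, because this expresses how much of the tagged material has been processed.

3. Place the existing CMAC images beside the blot, because they show where the spared permease collects.

4. Include the MG132 lanes and their control, because readers need to see that the drug worked.

5. Write, "Mup1-GFP is delivered to the vacuole and degraded there in a Pep4-dependent manner." Location, cleavage and rescue agree, so this conclusion needs no additional experiments.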